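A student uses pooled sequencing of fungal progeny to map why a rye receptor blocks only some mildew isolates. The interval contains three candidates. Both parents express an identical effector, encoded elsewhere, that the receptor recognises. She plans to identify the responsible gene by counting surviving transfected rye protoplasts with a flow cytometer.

**Why might pairing candidates with the receptor fail?** Mapping misses the shared trigger and may have found a suppressor, which shows nothing unless death is triggered.

**What should her first screen contain?** She should test both parents' alleles with receptor alone and with receptor plus a fixed trigger dose, alongside controls lacking candidate or receptor.

**What would identify a suppressor?** The colonising parent's allele would raise survival above that with receptor plus trigger, the other allele would not, and neither would change baseline survival.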